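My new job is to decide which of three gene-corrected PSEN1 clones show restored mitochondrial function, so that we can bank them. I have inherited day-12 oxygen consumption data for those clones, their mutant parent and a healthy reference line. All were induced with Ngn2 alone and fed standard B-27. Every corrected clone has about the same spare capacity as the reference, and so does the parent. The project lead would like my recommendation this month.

Passing all three clones would claim a rescue when the parent has shown no defect to rescue. The antioxidants in standard B-27 may be covering that defect, and day 12 is early. Even after their removal, Ngn2 alone can require twenty days, whereas adding miR-9/9* and miR-124 can bring that down to twelve.

I will differentiate all five lines again, switching to 2% B-27 minus antioxidants on day 5 as my primary condition and refeeding every three days. I will measure at both ages and base the decision on day 20. My score is FCCP-stimulated over basal respiration, after subtracting the rotenone/antimycin A rate from each.

This phenotype has not held up in every lab, so I must first confirm that our parent falls below the reference, with complete-B-27 wells alongside to test the medium's role. Nuclear counts, maturation markers and CellROX will help me interpret any gap.

Only then can a clone earn credit for reversing vulnerability under reduced antioxidant support. Without a gap, this assay cannot choose among them.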